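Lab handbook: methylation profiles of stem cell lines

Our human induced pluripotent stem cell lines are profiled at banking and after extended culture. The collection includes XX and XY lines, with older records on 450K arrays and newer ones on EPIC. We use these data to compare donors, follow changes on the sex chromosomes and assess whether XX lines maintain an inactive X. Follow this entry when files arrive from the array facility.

Process autosomes as usual. For X and Y, give steps 1 and 2 the most care.

1. **Map each exclusion list onto the manifest and record unique probes per chromosome.** Coverage is uneven, so the percentage removed overall cannot predict X losses. Chen 2013 supplies a polymorphic list that flags neither sex chromosome, alongside a cross-reactive list that flags both. Zero on X signals an omission, although single digits or zero on Y can be right.

2. **Adopt a recent polymorphism annotation with confirmed X entries.** Otherwise, donor genotype may pass for an epigenetic difference between lines. Favor annotations examining the last five bases plus the extension site. On the 450K, a minor allele frequency above 1% should exclude about 150–180 X probes. Lists disagree and do not establish which probes are really affected. Review fluorescence intensities too when donors come from underrepresented populations.

3. **Verify cross-reactive coverage independently.** Two files from one source need not cover the same chromosomes. Typical 450K totals are about 800–1,300 for X and 115–175 for Y.

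4. **Restrict Y detection p-value and variability checks to lines carrying a Y.** XX lines give only background, so pooling can discard the large majority of Y probes. X detection and bead counts need no such split.

5. **Consider masking repeats and cancer-testis promoters before scoring inactivation.** Those promoters are ordinarily methylated whichever state the chromosome is in. Confirm alignment specificity for findings in unmasked repeats or the X-transposed region, because similar sequence elsewhere may contribute signal.

6. **Log removals by chromosome after each filter, with reference versions and frequency cutoffs.** This exposes unexpected zeros and nearly total losses, which must be investigated. Mark any run whose variant list lacked X as "X not filtered for polymorphisms."

7. **Repeat the counts for EPIC and after annotation updates.** The figures above will shift as probe content and variant references change.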